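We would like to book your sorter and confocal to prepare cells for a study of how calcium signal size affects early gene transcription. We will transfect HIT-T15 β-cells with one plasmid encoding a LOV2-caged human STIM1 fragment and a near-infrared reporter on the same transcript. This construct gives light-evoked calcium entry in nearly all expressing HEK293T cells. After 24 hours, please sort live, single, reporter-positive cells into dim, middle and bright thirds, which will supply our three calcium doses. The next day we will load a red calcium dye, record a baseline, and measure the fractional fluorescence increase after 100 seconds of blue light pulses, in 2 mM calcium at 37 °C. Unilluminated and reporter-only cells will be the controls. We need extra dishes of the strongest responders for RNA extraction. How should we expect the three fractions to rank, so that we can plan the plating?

Because the reporter and the STIM1 fragment share a transcript, the sort should rank cells reasonably well by the amount of construct. A day of growth will blur that order without being likely to reverse it. Reporter fluorescence leaking into the red channel could inflate the baseline of bright cells, but suitable filters make this small, and reporter-only cells would expose it, along with any direct effect of blue light on the dye.

The harder step is from more construct to a larger fractional increase. That quantity depends on the resting fluorescence as well as the peak, and LOV2 cages are imperfect. A small proportion of molecules is active in darkness, so higher expression supplies more active STIM1 during the two days before imaging. Meanwhile, the illuminated response is limited by the cell's own Orai channels. Once there is enough fragment to engage them, extra expression can raise resting calcium while adding little to the peak. Success in nearly all expressing HEK293T cells suggests that modest expression suffices there, but establishes no dose relationship in β-cells.

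For illustration, a dim cell going from 100 to 300 fluorescence units shows a 200% increase, while a bright cell going from 200 to 320 shows only 60%. Sustained entry could also promote channel inactivation, reducing the response further. Unilluminated controls would look flat in both cases once normalised to their own baselines. Extra bright dishes could therefore supply the weakest responders, with early genes already induced or adapted before the light comes on.

The working expectation is that the dim and middle fractions will outperform the bright one, with dim tentatively first. Confidence is only moderate that bright comes last, and low for the order of the other two, since the dimmest cells may have too little construct. The extra dishes should be split between dim and middle. Before RNA extraction, unnormalised dark baselines should be compared with identically loaded reporter-only cells, and the three dose labels should be assigned from the measured calcium responses.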